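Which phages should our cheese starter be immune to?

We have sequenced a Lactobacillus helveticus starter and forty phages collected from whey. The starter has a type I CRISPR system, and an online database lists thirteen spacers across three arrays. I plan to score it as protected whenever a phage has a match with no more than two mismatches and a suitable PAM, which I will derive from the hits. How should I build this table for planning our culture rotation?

Compare the thirteen spacers with each other before scoring any phage. Automatic annotation of small arrays can attach part of the repeat to every spacer. Four such bases would contribute about three mismatches, so your table could mark a perfectly targeted phage as unmatched. At the 5′ end, they would also conceal the PAM within the match, where a wider flank cannot reach it.

Group the arrays by repeat family and set their direction from a characterized repeat. Line up distinct spacers flush left, then flush right, and tally the commonest base per column. Reassign any terminal run of nearly fixed columns to the neighboring repeat, stopping where variety begins. Check that the lengthened internal repeats agree. Leave a lone conserved base alone, and change nothing if the ends vary and the repeats are complete.

Now search your phages and public sequences, omitting arrays and counting mismatches across entire spacers. Derive the PAM from deduplicated 5′ flanks, requiring several independent spacers, and then fill in the table. Confirm the PAM by an interference assay and protection by plaque assays before changing the rotation.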